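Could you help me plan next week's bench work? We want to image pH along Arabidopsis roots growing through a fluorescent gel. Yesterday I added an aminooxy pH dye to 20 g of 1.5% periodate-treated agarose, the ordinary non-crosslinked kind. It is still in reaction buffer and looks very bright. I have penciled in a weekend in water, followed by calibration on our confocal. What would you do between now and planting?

Replace the weekend soak with solvent purification. Even weeks in water can leave a substantial share of the dye unbound, free to blur gradients and reach your roots. Periodate activates only chain ends, so a small residue rivals the attached label.

You have 300 mg of dry agarose, and these volumes are scaled accordingly. Work away from light with solvent-resistant filters.

1. Filter off the buffer. Set aside a sliver to wash in water only.
2. Rinse the rest with 200 mL water, 300 mL acetone and 10 mL DMSO.
3. Dissolve it in 40 mL DMSO, allowing about 90 minutes. Leave no lumps, since taking the network apart is probably what frees the dye.
4. Add acetone until no further dense solid appears.
5. Collect the solid, rinse with 200 mL acetone and leave it overnight in 400 mL acetone. Keep both the dissolution and this soak, as their separate contributions are unknown.
6. Filter, then rinse with 100 mL water followed by 200 mL acetone.
7. Air-dry for two days and store sealed at 4 °C.

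Expect no detectable mobile dye, but the evidence covers few dyes, and a dark wash cannot rule out slow release. Confirm your batch by fluorescence recovery after photobleaching.

8. Dissolve some product in boiling water, cast a 1.5% gel and cover it with water.
9. Focus about 100 µm above the glass, take baseline images and bleach a 10 µm spot.
10. Record for about 500 seconds. Repeat at several positions, extending one recording to 1–2 hours.
11. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ immediately afterward. Its plateau estimates the mobile fraction.
12. Test the water-washed sliver likewise to confirm that you can detect recovery.

Plant once the purified gel's plateau is indistinguishable from zero. If spots recover or resist bleaching, repeat from step 3.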